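A parasitologist would naturally assume that, since Theileria makes white blood cells multiply, any drug that depletes it will slow them down. Yet some compounds cut parasite numbers while the cells grow normally for days, possibly because the remainder can sustain growth. Only by counting parasites does one see the effect.

The general difficulty is that a test tied to one downstream consequence overlooks activity that fails to produce it.

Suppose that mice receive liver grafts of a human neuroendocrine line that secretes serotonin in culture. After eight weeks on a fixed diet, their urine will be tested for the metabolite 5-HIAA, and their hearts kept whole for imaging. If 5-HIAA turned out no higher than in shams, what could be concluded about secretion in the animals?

Line up the two problems.

| Role | Parasite screen | Grafted mice |
|---|---|---|
| Event of interest | Parasite loss | Serotonin excess |
| Also needed for a signal | Host growth slows | The excess becomes 5-HIAA |
| Possible escape | Survivors sustain growth | Clearance by glucuronidation |
| Tempting error | "The drug is inactive" | "The graft stopped secreting" |

You could conclude only that 5-HIAA had not detectably risen. In mice with serotonin-producing melanoma in the liver, it can remain near baseline while the right heart valves enlarge. The explanation is untested and reports are mixed, so whether this graft behaves similarly needs checking.

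To find out, assay the hormone directly, piloting it beside 5-HIAA. Collect each animal's urine over its final 24 hours, which leaves the heart untouched. Measure unconjugated serotonin by HPLC or LC-MS/MS, after confirming that the method can quantify the traces in sham urine. Then compare ln(serotonin/creatinine) with concurrent shams, and plot it against right valve volumes, before declaring the graft inactive.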